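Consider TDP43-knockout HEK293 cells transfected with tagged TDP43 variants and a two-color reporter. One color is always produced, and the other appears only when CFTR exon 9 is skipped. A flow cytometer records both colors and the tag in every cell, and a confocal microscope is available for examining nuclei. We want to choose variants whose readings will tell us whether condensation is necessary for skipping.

Each cell's skipping signal scales with reporter dose, so define R = skipping-dependent signal / constitutive signal. R also depends on TDP43 abundance, so compare variants at equal tag intensity.

Two possible causes of a reduced R remain: lost condensation, and loss of some other job performed by the mutated residues. A low R cannot distinguish them. A normal R without condensation, however, argues directly against necessity. Every unnecessary substitution risks hiding that outcome, so the best mutant is the smallest change that prevents condensation.

Now sort the aromatics by type. The two tryptophans flanking the conserved helix support skipping, although droplets form without them. An all-aromatic mutant therefore lowers R even with the helix preserved. Changing only phenylalanines to serine abolishes droplets while leaving R near normal.

It follows that we should build the phenylalanine mutant, with a tryptophan-only mutant for contrast. Confirm their condensation behavior, and calibrate R against wild type, a disordered-domain deletion and an RNA-binding deletion. The inference concerns skipping in these cells and leaves submicroscopic assemblies possible.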